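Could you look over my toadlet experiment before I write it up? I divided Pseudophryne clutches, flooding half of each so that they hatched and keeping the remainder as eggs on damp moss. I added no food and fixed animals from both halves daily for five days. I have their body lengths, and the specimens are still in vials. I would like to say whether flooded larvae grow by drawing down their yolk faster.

Go back to the vials first. Tadpoles can pick up enough material from seemingly clean water to fill their intestines and defecate within two days, while siblings on land stay yolk-filled.

Examine every animal's underside microscopically, dissecting where necessary. Record yolk, swallowed matter and feces separately, using the moss group for comparison. Base your yolk argument only on days before swallowed matter appears. If a length advantage emerges later, report that yolk use, incidental feeding or both could explain it. Evidence for this feeding is limited, and a full gut does not prove it caused growth.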